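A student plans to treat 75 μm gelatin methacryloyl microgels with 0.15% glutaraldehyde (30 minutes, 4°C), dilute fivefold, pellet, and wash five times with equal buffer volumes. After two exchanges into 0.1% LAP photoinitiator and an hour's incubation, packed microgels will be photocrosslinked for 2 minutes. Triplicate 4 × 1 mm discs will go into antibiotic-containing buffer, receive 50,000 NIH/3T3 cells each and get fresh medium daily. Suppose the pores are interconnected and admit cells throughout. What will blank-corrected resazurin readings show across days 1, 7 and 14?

Living cells reduce resazurin to fluorescent resorufin, so the blank-corrected signal follows the total metabolic activity in each disc and, approximately, the number of viable cells. Gelatin methacryloyl provides adhesion sites, and the connected spaces between packed microgels let fibroblasts spread and receive nutrients throughout a disc only 1 mm thick.

Glutaraldehyde is cytotoxic, so it is worth estimating how much could reach the cells. A 0.15% solution is about 15 mM, and fivefold dilution brings it to 3 mM. Even if each equal-volume wash only halves that, five washes leave roughly 100 µM, and the two LAP exchanges leave roughly 25 µM. Such a small molecule diffuses out of a 75 µm microgel in seconds, so the interiors wash effectively. Each disc is only about 13 µL, and placing it in around 1 mL of buffer lowers the concentration to roughly 0.3 µM, well below levels expected to harm fibroblasts. This estimate also ignores the glutaraldehyde consumed by gelatin's amines. Serum proteins and amino acids will react with remaining aldehyde groups, and daily medium changes remove soluble traces. Residual glutaraldehyde should therefore have no appreciable effect on growth.

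The readings should rise over the two weeks. Day 1 will give a clear but modest signal from the cells that attached. By day 7 it should be substantially higher, probably severalfold, as the cells spread over the microgels and divide within the pores. Day 14 should be highest, although the proportional increase is likely to be smaller, and the signal may approach a plateau as the pores fill and contact inhibition slows division. This pattern indicates that the scaffolds support NIH/3T3 survival and proliferation.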